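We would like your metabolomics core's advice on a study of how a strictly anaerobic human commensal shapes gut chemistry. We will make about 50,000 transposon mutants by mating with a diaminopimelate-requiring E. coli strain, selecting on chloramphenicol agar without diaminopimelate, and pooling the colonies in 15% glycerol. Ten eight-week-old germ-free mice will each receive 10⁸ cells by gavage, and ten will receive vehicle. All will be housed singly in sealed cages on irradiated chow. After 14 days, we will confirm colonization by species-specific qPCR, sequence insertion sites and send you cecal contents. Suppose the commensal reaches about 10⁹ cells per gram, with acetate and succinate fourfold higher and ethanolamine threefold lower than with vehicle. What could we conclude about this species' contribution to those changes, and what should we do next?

Can I attribute these changes to the commensal? Its abundance makes that plausible, and acetate and succinate are common anaerobic products. However, the comparison with vehicle measures the effect of everything in the inoculum.

Could the chow, cages or mutations mislead me? Both groups share the diet, and sealed single housing limits outside contamination. A mutant could take over, but insertion sequencing would reveal that.

What else might be in the gavage? I would worry about the E. coli donor. Omitting diaminopimelate stops its growth without guaranteeing its death, and it carries the transposon's resistance gene, so chloramphenicol may not remove it. Pooling colonies directly could collect surviving donors.

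Wouldn't an auxotroph simply disappear in a mouse? It might, because mice do not make diaminopimelate. But many bacteria do, so the commensal could supply it on the plate or in the gut, where there are no other competitors. I cannot assume that the counterselection holds there.

Would I notice, and would it matter? Species-specific qPCR would miss E. coli, and insertion mapping would probably discard its reads. Yet E. coli produces acetate and succinate and can consume ethanolamine, so a substantial population could contribute to all three changes.

What would I conclude and do? I would say that the inoculum changed cecal chemistry, directly or through the host, and withhold attribution to the species until the donor is excluded. I would test the glycerol pool and cecal contents by E. coli-specific qPCR and by aerobic plating with diaminopimelate. Negative cecal results would support the attribution, whereas substantial donor growth would require repeating with a donor-free library. I think the commensal is the likelier main contributor, but my confidence is only moderate until that check is done.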